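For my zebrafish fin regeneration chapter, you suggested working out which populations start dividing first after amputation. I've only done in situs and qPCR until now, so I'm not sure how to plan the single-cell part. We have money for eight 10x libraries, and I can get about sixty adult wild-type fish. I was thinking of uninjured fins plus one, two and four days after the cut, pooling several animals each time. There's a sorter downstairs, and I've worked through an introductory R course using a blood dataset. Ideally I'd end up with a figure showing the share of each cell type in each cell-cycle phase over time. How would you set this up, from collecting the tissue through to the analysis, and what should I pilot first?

I'd run your four timepoints with two independent pools of six fish each, leaving twelve for pilots.

1. Pilot dissociation first, trying Liberase for 30 to 45 minutes near 30°C. Aim for 85% viability and confirm mesenchyme recovery by qPCR.
2. Pilot EdU on sections. If several tissues already label at day one, replace day four with 12 hours.
3. Stagger amputations so each collection day includes every timepoint. Take the regenerate plus one or two stump segments, where division starts, and matching uninjured tissue.
4. Sort live singlets, targeting 8,000 cells per library.
5. In Seurat, annotate cell types and score all libraries together using zebrafish orthologs. Plot each pool separately, remembering that G1 is a fallback label. It includes resting cells and could hide S-phase cells if the human-derived markers fit poorly. That fit is uncertain in fins, so check each tissue's S fraction against EdU.

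Two replicates show trends, so confirm the order with EdU plus your in situs.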